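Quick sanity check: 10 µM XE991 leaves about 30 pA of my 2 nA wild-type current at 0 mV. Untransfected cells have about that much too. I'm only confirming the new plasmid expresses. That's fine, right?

Yes, that's fine. XE991 is blocking about 98.5% of your current, and the remaining 30 pA matches your untransfected cells, so it's just endogenous current and leak.

A 2 nA XE991-sensitive current is good evidence that the plasmid expresses functional channels. Save the before and after traces and carry on.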